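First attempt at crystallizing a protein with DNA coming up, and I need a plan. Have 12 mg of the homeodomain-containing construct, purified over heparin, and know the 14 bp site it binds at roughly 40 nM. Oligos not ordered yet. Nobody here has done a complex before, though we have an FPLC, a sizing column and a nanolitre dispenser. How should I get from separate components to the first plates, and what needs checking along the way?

I'd screen several duplexes around your site, since DNA length and ends often decide crystal packing.

1. Order about six duplexes of 14 to 20 bp, mixing blunt ends with complementary one- or two-base overhangs. Desalted oligos at 1 µmol scale will do initially.
2. Polish the protein by sizing, checking purity on a gel and that A260/A280 is near 0.6.
3. Anneal equimolar strands at 1 mM in 10 mM Tris pH 8, 50 mM NaCl, cooling slowly from 95 °C.
4. Confirm binding by gel shift, titrating at micromolar concentrations to find the saturating ratio.
5. Add dilute protein to a 1.2-fold excess of duplex, aiming for 20 mM HEPES pH 7.5, 100 mM NaCl. If it clouds, mix at 500 mM salt and dialyse down.
6. Check one complex by sizing, looking for earlier elution with raised A260. At 40 nM, direct mixing is fine for the rest.
7. Concentrate to 5 to 10 mg/mL protein, measuring by Bradford because DNA distorts A280.
8. Set 100 + 100 nL drops at 20 °C in Natrix and a PEG/salt screen, budgeting 1 mg per duplex.

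DNA can crystallize alone, so run washed crystals on gels stained for both components. If nothing grows, change the DNA ends first, then trim flexible protein tails.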